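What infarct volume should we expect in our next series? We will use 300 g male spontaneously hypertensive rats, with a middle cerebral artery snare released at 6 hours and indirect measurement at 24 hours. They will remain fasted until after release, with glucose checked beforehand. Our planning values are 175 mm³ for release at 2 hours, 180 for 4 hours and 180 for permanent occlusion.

A glucose rise from eating between operations is the familiar worry, but your rats stay fasted through release.

The trouble with reading off 180 is that permanent occlusion looks like the far end of your time series, although it lacks an event that every other point includes. When an insult is lifted, the outcome reflects both what that saves and what it harms. A plateau tells you that the saving has run out, while the harm may begin later with no early sign.

Here the missing event is the return of blood, possibly through a barrier that has become leaky by 6 hours, though that explanation is unproven. A forecast of 180 may well be low, and you could then discard valid animals as surgical failures.

Plan provisionally for about 270 mm³, with a standard deviation of 40 to 45. The factor of 1.5 over permanent occlusion is a particular observation in this model, and cannot be derived from your curve. Indirect measurement should not be expected to remove the excess, although residual edema may contribute, and it need not mean greater long-term loss.

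Other laboratories' results are mixed, so check with concurrent permanent and 6-hour groups, matched for anesthesia. If they come out equal, verify that the arteries reopened. If late release comes out larger, look for increased swelling and undamaged shams before suspecting your surgery.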